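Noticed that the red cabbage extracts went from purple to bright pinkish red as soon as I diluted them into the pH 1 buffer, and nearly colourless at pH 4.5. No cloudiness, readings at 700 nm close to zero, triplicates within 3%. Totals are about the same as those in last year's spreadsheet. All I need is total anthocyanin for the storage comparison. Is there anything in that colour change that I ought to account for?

No, that colour change is exactly what the pH differential method relies on. At pH 1 the anthocyanins are in their red flavylium form, and at pH 4.5 they are mostly in the colourless hemiketal form, so the calculation already accounts for it.

Your 700 nm readings show that haze is negligible, and the triplicates agree well. Go ahead with the storage comparison, reporting the totals as cyanidin 3-glucoside equivalents and keeping the same wait between dilution and reading at each time point.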